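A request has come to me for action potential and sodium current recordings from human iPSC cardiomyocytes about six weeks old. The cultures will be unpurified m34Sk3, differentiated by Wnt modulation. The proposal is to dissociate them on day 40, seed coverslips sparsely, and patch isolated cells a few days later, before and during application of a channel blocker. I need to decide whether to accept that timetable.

Dissociation on day 40 gives me a moment's pause. Replated at three weeks or beyond, these mixed cultures make clustered sheets in which waves travel slowly and unevenly. Had the request been for conduction velocity across a monolayer, I would move the cells by day 18 and let them mature on the final coverslips.

Here, though, each recording comes from one isolated cell. No impulse has to pass to a neighbour, so the failure to rebuild a connected sheet does not bear on the measurement. I actually want the cells apart, since coupled neighbours would spoil voltage control and influence the action potential. Seeding early and waiting several weeks would give the other cell types time to spread over the coverslips and make solitary cardiomyocytes harder to find.

So I can follow the normal routine. I will maintain the cultures in their wells until day 40, dissociate them gently to single cells, and check viability. I will seed coated coverslips thinly, change the medium the next day, and allow a few days for attachment and recovery, keeping that interval consistent between batches.

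At the rig I will choose healthy cardiomyocytes that touch no other cell. I will set limits for seal quality, leak and series resistance beforehand, and hold the temperature steady. Action potentials will be recorded in current clamp and sodium currents in voltage clamp, each with suitable solutions. Every cell will need a stable baseline before the blocker goes on, followed by washout where the seal lasts. Vehicle recordings of the same duration will show how much change comes from rundown, and I will collect cells from several differentiations.

The timetable suits the question. I will accept it, dissociate on day 40, and book the rig for days 43 to 45.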